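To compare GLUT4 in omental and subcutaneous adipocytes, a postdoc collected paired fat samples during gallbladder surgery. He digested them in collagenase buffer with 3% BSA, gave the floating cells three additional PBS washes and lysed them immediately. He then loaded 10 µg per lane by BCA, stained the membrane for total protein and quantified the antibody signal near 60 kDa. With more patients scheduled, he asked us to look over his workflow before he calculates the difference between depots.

Mature adipocytes hold so little protein that a trace of isolation buffer can rival what the cells supply. At 3%, each microliter contains 30 µg of BSA, and extra washes do not dependably remove it. Both BCA and the membrane stain count it as sample. If albumin is a fraction f of measured protein, the cellular load is 10 µg × (1 − f), so a lane that is half albumin shows half the true normalized expression. His band is also suspect, because antibodies can bind albumin at 60–65 kDa, close to GLUT4 at about 54 kDa.

For the remaining patients, he should remove BSA from the digestion as well as the washes. He can digest in 0.05% collagenase I at 37°C for 45–60 minutes, filter, wash three times and lyse. Support for unchanged yield is limited, so he should first process halves of one sample each way and compare recovery.

The existing membranes need probing for BSA, and any supposed GLUT4 band that tracks albumin should be distrusted.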